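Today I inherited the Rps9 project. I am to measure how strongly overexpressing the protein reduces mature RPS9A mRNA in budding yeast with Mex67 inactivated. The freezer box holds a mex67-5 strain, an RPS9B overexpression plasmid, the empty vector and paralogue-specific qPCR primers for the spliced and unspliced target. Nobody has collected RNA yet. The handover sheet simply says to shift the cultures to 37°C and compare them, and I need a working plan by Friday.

Stopping export can itself deplete a mature message, because the nuclear exosome attacks retained transcripts. If I follow the sheet, my vector control could be so low that real repression disappears from view.

So I need mex67-5 rrp6Δ, plus each single mutant and wild type. I will grow transformants selectively at 25°C, sample in early log phase and shift half to 37°C.

Timing comes next. I will try the vector at 15, 30, 60 and 120 minutes, estimating surviving old mRNA as 2^(−t/h) from its half-life h. I want the earliest point when that is small and spliced RPS9A is still comfortably measurable after a severalfold drop.

I will normalise each RNA form to SCR1 and use the spliced values in 1 − S(overexpression)/S(vector), matching conditions and comparing with the pre-shift result.

The support for this is thin and labs disagree, so I must see the deletion lift my blocked control, Rps9 push it down, and in situ hybridisation show nuclear retention. If the control stays barely detectable, I will record the test as uninformative.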